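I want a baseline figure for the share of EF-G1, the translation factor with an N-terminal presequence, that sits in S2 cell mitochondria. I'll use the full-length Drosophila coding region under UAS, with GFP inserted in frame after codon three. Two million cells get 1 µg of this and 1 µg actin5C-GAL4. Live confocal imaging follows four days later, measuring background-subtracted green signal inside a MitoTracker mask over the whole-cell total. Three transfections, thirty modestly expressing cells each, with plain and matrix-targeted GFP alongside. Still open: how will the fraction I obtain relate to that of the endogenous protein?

My first concern is whether GFP interferes with import, so I need to work out exactly where it sits. A tag just after the presequence cleavage site would leave the targeting signal at the front and would often be tolerated. But a presequence typically runs for a few tens of residues. Inserting after codon three gives three native residues, roughly 240 residues of GFP, and only then nearly all of the presequence.

That order matters. The presequence normally works as an N-terminal amphipathic helix that engages the TOM receptors and leads the chain through TOM and TIM23. Here it is stranded internally, behind a stably folding domain. Some displaced signals retain a little activity, but this one would have to work almost normally to give a valid baseline, which is unlikely. Matrix-targeted GFP would still look fine because its own signal is intact.

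I also wonder whether GAL4-driven expression could saturate import. Choosing modest expressers limits that, and I would expect any effect to be small beside the loss of targeting. Lower expression would not repair the construct.

So I expect your fraction to fall far below that of endogenous EF-G1, which should be predominantly mitochondrial. It will probably lie near the plain GFP value, which is above zero because cytosolic fluorescence overlaps the mask. I would move GFP to the C-terminus, or a little downstream of the predicted cleavage site, and confirm that the fusion is processed and otherwise intact by western blot. Before treating the new figure as a baseline, I would compare it with endogenous EF-G1 in fractionated, untransfected cells.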